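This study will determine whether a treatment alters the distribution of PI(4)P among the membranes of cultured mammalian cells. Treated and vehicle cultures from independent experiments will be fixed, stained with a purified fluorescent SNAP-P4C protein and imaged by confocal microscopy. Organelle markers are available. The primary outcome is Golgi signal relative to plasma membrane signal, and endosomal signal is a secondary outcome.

All outcomes will come from the same cells. Separate digitonin and saponin arms are a requirement of antibody staining that does not extend to this probe, and they would remove within-cell pairing.

Eligible samples will have been fixed in warm 4% paraformaldehyde with 0.2% glutaraldehyde, quenched, stained on ice for 45–60 minutes (500 nM probe, 0.5% saponin, 5% BSA), washed cold and post-fixed. This preparation displays all three pools together.

Markers will define the masks, and nuclei will be excluded. Each cell's index will be G/P, where G and P are background-subtracted mean intensities at the Golgi and plasma membrane. Indices will be summarized within each experiment before conditions are compared.

Because existing support is mostly qualitative and HeLa-based, validation will use separate 30-minute treatments with 100 nM inhibitor. GSK-A1 should increase G/P, PI4KIIIβ-IN-10 should decrease it, and PI-273 should weaken endosomal and some Golgi staining. The index will be reported as a relative measure of unoccupied lipid, since detection efficiency may differ between compartments.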